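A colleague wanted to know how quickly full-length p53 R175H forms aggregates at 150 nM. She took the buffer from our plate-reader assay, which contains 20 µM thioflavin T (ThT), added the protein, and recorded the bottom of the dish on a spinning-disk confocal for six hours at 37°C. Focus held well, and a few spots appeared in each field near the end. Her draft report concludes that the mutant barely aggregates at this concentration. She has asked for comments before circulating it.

The conclusion does not follow yet, because the protein had to assemble in a roughly 130-fold excess of dye. ThT can inhibit aggregation of dilute p53 at only 10 µM, possibly by binding the assembling species. Her sparse fields may reflect the buffer, whichever microscope records them.

She should repeat the experiment at 1 µM ThT, which reveals individual p53 aggregates without significantly disturbing their formation. The stock should be filtered first and then measured by absorbance.

That starting value rests on one protein at pH 7.2 and 37°C, so she needs her own control. At the lowest protein concentration that aggregates measurably, she should incubate reactions with 0, 0.5, 1, 5 and 10 µM dye. At the end, she should bring all five to the same ThT concentration and compare counts, areas and intensities. Otherwise, better staining could conceal poorer growth. The concentration to keep is the lowest that allows live detection and matches the sample grown without dye. No established correction factor can rescue the existing movie.

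If the spots are faint, she should average about 50 frames of 50 ms and locate particles with a bandpass filter. Each particle's corrected intensity is the sum of (I − B)/B over its pixels, where I is pixel intensity and B is background.

Growing the sample on the microscope was right, since sticky aggregates transfer poorly. She should revisit fixed fields beneath droplets of about 30 µL, kept clear of the walls in a sealed, humidified glass-bottomed chamber. Six hours may be too short, so a pilot of up to 72 hours should set the duration.

Finally, any claim about mass requires measuring the protein still soluble and subtracting it from the initial 150 nM. Particles seen below the solubility limit may be soluble oligomers and should not be fitted with mature aggregates.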